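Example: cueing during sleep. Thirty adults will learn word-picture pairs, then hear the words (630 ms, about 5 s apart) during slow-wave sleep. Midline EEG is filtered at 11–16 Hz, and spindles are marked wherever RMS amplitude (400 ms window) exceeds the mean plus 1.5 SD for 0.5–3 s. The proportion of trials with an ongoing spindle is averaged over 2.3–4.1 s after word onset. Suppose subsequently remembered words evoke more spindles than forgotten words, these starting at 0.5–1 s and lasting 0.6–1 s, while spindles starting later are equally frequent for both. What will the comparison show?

The obvious reading is that remembered and forgotten words will look alike in this comparison, because the extra spindles come early and the later ones are equally frequent.

What could undo this is that the measure counts ongoing spindles, regardless of when they began. An early spindle that lasted beyond 2.3 s would be counted in the late window and could pass for a separate late response. The detector accepts events up to 3 s long, so it is worth checking the timing.

Here, the latest of the extra spindles starts at 1 s and lasts 1 s, ending at 2.0 s. The 400 ms RMS window can blur an edge by roughly 0.2 s. Even if that is not already included in the stated durations, it only carries the end to about 2.2 s. To reach the window, a spindle starting at 1 s would have to last more than 1.3 s.

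The early surplus is therefore over before averaging begins, and the obvious reading holds. Apart from sampling noise, spindle probability at 2.3–4.1 s will not differ between remembered and forgotten words.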